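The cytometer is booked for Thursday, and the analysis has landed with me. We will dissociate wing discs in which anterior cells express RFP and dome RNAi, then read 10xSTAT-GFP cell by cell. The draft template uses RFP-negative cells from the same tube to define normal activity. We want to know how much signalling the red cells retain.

Those unlabelled cells grew beside the red ones. Losing Dome lifts the pathway's brake on Unpaired production, and the surplus ligand overstimulates posterior cells, even enough to switch their fate. Dissociation will not erase the GFP they accumulated, so this template would understate the activity remaining. I will prepare a tube from RFP discs without the hairpin and compare red with red and negative with negative. To leave the neighbours near normal next time, I will express truncated, dominant-negative Dome, which sequesters Unpaired while blocking the response.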